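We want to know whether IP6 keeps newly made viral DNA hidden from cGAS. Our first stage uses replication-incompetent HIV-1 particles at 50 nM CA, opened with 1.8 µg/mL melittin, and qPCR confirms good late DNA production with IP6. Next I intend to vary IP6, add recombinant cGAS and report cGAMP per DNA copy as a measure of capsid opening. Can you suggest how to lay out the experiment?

Your cGAS comparison depends on the first stage responding to IP6, and good yield does not establish that. With melittin under approximately 2.5 µg/mL at 50 nM CA, cores can complete late products unsupplemented, conceivably because some membrane still stabilizes them. You could then wrongly conclude that IP6 has little to do with shielding DNA. The effect is not well documented, so check it directly.

1. Set up matched reactions with zero and 40 µM IP6 at 10 µg/mL melittin, bracketed by 1, 2.5, 5 and 20 µg/mL. Include melittin-free and dNTP-free controls.
2. Incubate for 16 hours at 37°C and quantify early and late DNA.
3. Calculate the fold increase in late copies due to IP6 at each dose. It is a minimum estimate wherever unsupplemented counts match the dNTP-free background.
4. Keep a dose where the fold increase is large and no longer climbing, and supplemented DNA remains plentiful.
5. Test cGAS on naked DNA with and without that dose, since melittin can inhibit sensing above about 25 µg/mL.

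Then run your IP6 series, reporting cGAMP and DNA separately as well as their ratio.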